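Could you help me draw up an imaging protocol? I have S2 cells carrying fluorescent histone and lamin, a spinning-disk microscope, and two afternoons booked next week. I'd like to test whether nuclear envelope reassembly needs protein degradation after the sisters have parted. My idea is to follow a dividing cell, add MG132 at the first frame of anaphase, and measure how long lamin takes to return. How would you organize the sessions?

Move the addition much earlier. S2 cells at 25°C finish mitosis when 20 µM MG132 arrives at anaphase onset, probably because inhibition develops too late. You could see lamin return and wrongly decide that degradation is dispensable.

Use the first afternoon to pilot the following, copying it in full before you adjust anything.

1. Mark as many metaphase cells as you can in drug-free medium, because some will be lost to metaphase arrest.
2. Begin multipoint imaging at 25°C. After the first round (5 minutes), bring MG132 to 20 µM. Treat a second dish with vehicle.
3. Plot every cell's outcome against the interval between addition and anaphase onset.
4. Keep cells with intervals of 30–60 minutes. Expect their chromatids to remain separated and condensed long after controls exit.
5. Score entire movies, as arrested cells often return to a metaphase-like appearance.

If nothing arrests at any stage, suspect inactive drug or too low a dose. Once the plot confirms your window, spend the second afternoon measuring lamin in cells that fall inside it.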